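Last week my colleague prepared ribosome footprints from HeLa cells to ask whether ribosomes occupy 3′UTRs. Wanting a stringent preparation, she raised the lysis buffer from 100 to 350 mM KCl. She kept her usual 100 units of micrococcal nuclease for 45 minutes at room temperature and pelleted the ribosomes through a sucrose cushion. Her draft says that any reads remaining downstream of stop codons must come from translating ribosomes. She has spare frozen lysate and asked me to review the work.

The draft's inference does not hold, because she changed the digestion when she changed the salt. With this nuclease, 3′UTR footprints withstand high salt but are digested more readily than coding footprints. Her buffer probably increased their share, possibly by slowing the enzyme. Surviving it does not demonstrate translation.

I recommend dividing the spare lysate and adjusting portions to 100 and 350 mM KCl, with magnesium and calcium each at 5 mM. At both concentrations, she should run her usual digest, an intermediate one, and one with sixfold more enzyme for 2.5 hours. For each, she should divide 3′UTR reads by all mRNA reads and judge digestion from gradients, footprint lengths and the 18S rRNA share. If the salt difference vanishes at matched digestion, enzyme activity is the likely cause. Laboratories have had mixed results with this effect, so she needs her own measurement.

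She should also inspect the fragments. Short reads that taper past downstream stops argue against readthrough. For now, the draft should say only that they appear ribosome-associated.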